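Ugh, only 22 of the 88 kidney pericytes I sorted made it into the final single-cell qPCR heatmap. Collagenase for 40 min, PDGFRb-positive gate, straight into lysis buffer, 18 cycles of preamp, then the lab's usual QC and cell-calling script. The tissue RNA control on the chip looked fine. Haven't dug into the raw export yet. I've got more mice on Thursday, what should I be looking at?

Start with the raw export, because my best bet is that the script discarded real cells. Pericytes are small and low in RNA, so a housekeeping cutoff or minimum gene count set for larger cells can remove them. So might a rule rejecting any detectable foreign marker, since preamp picks up traces. Count how many of the 66 were lost at each filter, then look at those wells.

If they show Pdgfrb, Rgs5 or Cspg4 with late housekeeping Cts, reset the thresholds against your no-cell wells, and you may rescue this run. If most failed on one marker, such as Myh11, compare its level with real smooth muscle cells. Where it's far weaker, with pericyte genes present and Cnn1 low or absent, use a Ct cutoff between the two groups. If they strongly express another cell type's genes, suspect the gate, since PDGFRb also captures kidney fibroblasts, mesangial cells and smooth muscle. Adding CD146 and excluding CD31, CD45 and EpCAM will enrich for mural cells.

If they're completely blank, suspect missed wells or sorted debris. Check plate alignment, use single-cell mode with viability and nucleated-cell dyes, then spin and freeze immediately. If everything is weak and patchy, try a 25 to 30 minute digest and 20 to 22 preamp cycles. Your tissue control shows that the chemistry works, but only tests single-cell sensitivity if it was diluted that far.

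On Thursday, include a few 10-cell wells, no-cell wells and about 10 pg of control RNA, and turn on index sorting to trace failures back to the gate. If singles still fail, small pools will give you population-level data.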